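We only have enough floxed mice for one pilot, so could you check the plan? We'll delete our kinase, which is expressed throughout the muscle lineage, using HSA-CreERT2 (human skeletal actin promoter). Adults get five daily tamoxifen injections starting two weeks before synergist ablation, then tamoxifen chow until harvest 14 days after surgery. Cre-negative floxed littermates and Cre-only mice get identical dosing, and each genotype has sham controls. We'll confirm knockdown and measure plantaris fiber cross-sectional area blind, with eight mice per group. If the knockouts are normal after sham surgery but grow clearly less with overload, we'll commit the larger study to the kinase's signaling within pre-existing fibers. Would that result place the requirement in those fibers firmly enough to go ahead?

So, for that result to point to existing fibers, the deficit has to come from losing the kinase, and the loss has to be confined to those fibers. Identically dosed floxed and Cre-only mice cover tamoxifen and Cre toxicity, and the shams cover baseline atrophy. Eight per group might miss something subtle, but you're asking about a clear difference, measured blind.

That leaves confinement, which rests on calling HSA a fiber driver. It's off in quiescent satellite cells, so a pulse in resting muscle should spare them. But skeletal actin switches on as their descendants differentiate, and synergist ablation drives plenty of them to do that, fusing into old fibers and forming new or regenerating ones. With the chow, tamoxifen is still there when they start making CreERT2. Your kinase is expressed in those cells too, so I'd expect them to lose something they may need, although results differ between labs on whether this driver deletes in them.

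Could that mimic your result? Perhaps the protein lasts through fusion, but we don't know its half-life, and new fibers have days of growth ahead. Stunted new fibers could lower mean area, and impaired fusion could limit the growth of old ones. The shams would look normal because they recruit few satellite cells, and confirming knockdown wouldn't separate these explanations. So the ambiguity is real.

What do we lose without the chow? Incoming nuclei would bring intact alleles and might restore some kinase, making a negative result less decisive. But you're committing on a positive result, and reduced growth despite intact satellite cells is the evidence you need. The injections also end only about nine days before surgery, which is tight for clearing tamoxifen and its active metabolites.

I wouldn't commit on the current design. Keep the groups and the five injections, drop the chow, and leave about four weeks before surgery. A clear deficit then would justify the larger study in pre-existing fibers.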